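Anyone stopping after thirty minutes would judge the oxidative burst of horse neutrophils to be weak. That window captures the peak in several other mammals, but the light signal from stimulated horse blood, for unknown reasons, climbs for nearly an hour.

An early look also misrepresents yeast leaving growth. The dye FM4-64 then takes hours to reach the vacuole, their digestive compartment, and dye still travelling can resemble vacuole fragments. This delay is unexplained too. What the cases share is a waiting time imported from something faster.

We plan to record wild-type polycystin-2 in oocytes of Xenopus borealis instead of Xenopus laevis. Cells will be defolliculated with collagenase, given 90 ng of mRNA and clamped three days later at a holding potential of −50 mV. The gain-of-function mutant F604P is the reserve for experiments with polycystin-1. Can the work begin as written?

The three-day wait is imported from readily expressed channels. Like the short light recording or the brief dye chase, it may end before the response develops, and we would wrongly reject the channel or its host.

In standard oocytes, this dose gives no detectable current on days 3–5 and measurable current on day 7, perhaps because surface channels accumulate slowly. Suspect a similar lag in borealis, and establish its length first.

1. Inject 90 ng into oocytes of both species, with spares for at least a week.
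2. Sample on days 5 and 7 against age-matched water controls, keeping healthy negatives longer.
3. Check that dominant-negative D643K, co-injected 1:1, suppresses any current.
4. Use wild type for the polycystin-1 experiments, since the partner can roughly double its current while reducing inward current through F604P.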